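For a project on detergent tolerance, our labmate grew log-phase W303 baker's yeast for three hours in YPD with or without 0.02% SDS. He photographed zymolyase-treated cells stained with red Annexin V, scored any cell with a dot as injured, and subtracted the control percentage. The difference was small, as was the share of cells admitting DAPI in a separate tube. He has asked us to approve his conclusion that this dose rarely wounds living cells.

Neither measurement supports that conclusion yet. Healthy yeast expose phosphatidylserine at bud scars, and about half of a growing culture has a scar. His raw counts therefore include uninjured mothers. Subtraction cannot fix this, because a mother that gains a wound was already positive, and SDS may shift the proportion of mothers. His photographs lack a scar marker, so he needs to repeat the experiment.

1. Grow SDS and mock cultures as before.
2. Digest in buffered 1.2 M sorbitol with about 50 µg/ml Zymolyase 100T for 60–90 minutes at room temperature. Tune the time so that the probe gets in and scars survive.
3. Apply red Annexin V for 20 minutes, follow with Calcofluor white, and collect both channels through the full cell depth.
4. Discard patches on chitin rings, which are scars, and retain those on chitin spots. This is the decisive step. Wounds also gather chitin, so rejecting everything that binds Calcofluor would erase real damage.
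5. For each culture, compute 100 × (cells with at least one patch outside scars) / (all cells scored). Tally lysed and uniformly stained cells separately.
6. Confirm that mock patches fall mainly on rings and added patches on spots. Scar staining rests on thin evidence from digested cells, so its frequency needs measuring in his strain.

His DAPI tube probably missed most wounds, which appear to reseal quickly when calcium is available. He should incubate undigested cells in DAPI medium for 15 minutes with no addition, SDS, 20 mM EGTA, or SDS plus EGTA. If repair was hiding damage, he can expect severalfold more positives with the combination only. EGTA may also sensitize cells, so that figure is not the wounding rate in YPD. Local cortical recruitment of Pkc1-GFP would add support.

The final graph should be labeled as cells exposing phosphatidylserine outside scars, since it cannot count every cell ever damaged.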